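Whenever a score responds to something besides its target, whatever has more of that something gets undeserved credit.

Enzymologists ask whether a pectin-cutting enzyme prefers methylated pectin by comparing its speed on commercial products. But those products also differ in chain length, and shorter ones are often cut faster. That link is only correlational, yet a fragmented, heavily methylated product could fake a preference.

Structural biologists judge how compact a new protein is inside the ribosome by how poorly a bulky label reaches it. But even outside the ribosome, each construct has its own labelling ceiling, possibly through shielding. Compare one position, and an extended chain can look like the compact one.

The mechanisms differ, but both comparisons assume a common baseline that isn't there. Now try this.

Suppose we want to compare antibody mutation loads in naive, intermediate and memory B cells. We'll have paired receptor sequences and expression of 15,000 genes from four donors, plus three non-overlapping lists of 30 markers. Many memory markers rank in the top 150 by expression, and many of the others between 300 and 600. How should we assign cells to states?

The tempting move is to take the highest score, but our contestants differ in abundance as well as meaning. If abundance feeds the score, it can decide a close race.

And in Scanpy's `score_genes`, it does. Controls come from 25 expression bins, and the top bin, here 600 genes, is so broad that roughly its upper third scores too high and the rest too low. Abundance is our chain length, and each list, like each construct, has its own baseline. Even without shared genes, memory could win in all three states, and unmutated naive receptors would dilute its mutation load.

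So make Adjusted Neighborhood Scoring your default. Pool the donors, sort genes by mean log-normalized expression, and drop markers in the top 50. For each remaining marker, take the 100 consecutive genes, excluding its own list, whose average best matches its mean. In each cell, average the marker-minus-control differences for each list, and only then take the highest score.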